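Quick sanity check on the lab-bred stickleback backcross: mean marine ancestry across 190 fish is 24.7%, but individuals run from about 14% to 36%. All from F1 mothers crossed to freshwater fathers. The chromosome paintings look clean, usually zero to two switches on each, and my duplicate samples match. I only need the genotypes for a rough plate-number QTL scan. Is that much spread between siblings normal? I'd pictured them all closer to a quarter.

Yes, that spread is normal. Each fish gets an entirely freshwater set of chromosomes from its father and a recombined set from its F1 mother, which is half marine only on average. With 21 chromosomes and roughly one crossover each, you'd expect a standard deviation of about four percentage points. Among 190 fish, that puts the extremes near 14% and 36%, just as you found.

Go ahead with the scan:

1. Code genotypes as freshwater homozygote or heterozygote, and use a backcross model. Haley-Knott regression in R/qtl is fine for a rough pass.
2. Include sex and family as covariates, plus standard length if some fish were young enough to still be adding plates.
3. Set the 5% genome-wide threshold with 1,000 permutations.

If the cross is between complete and low morphs, expect a large peak at Eda on chromosome IV. Rescan with that genotype as a covariate to help reveal smaller modifiers.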